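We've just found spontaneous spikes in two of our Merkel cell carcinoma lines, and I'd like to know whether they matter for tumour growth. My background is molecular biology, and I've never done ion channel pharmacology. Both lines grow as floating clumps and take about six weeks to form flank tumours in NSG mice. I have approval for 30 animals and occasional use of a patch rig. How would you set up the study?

I'd identify what carries the spikes, silence them in culture, and save the mice for one genetic experiment. Channel blockers often affect the heart or nerves before they silence a tumour.

Gently dissociate the clumps and settle them on poly-D-lysine. Patch five to ten cells per line, trying 1 µM tetrodotoxin for sodium channels, 5 µM nifedipine for L-type calcium channels and 1 µM TTA-P2 for T-type, with washouts. Calcium channels are good candidates because normal Merkel cells use them to spike. Once you know calcium transients track the spikes, Fluo-4 imaging can replace most patching.

Next, make lentiviral pools expressing doxycycline-inducible Kir2.1, a potassium channel that holds cells below firing threshold, with a non-conducting mutant as the control. Confirm silencing, then follow growth for two weeks alongside cultures given the effective blocker. Use CellTiter-Glo 3D, since clumps count badly, and check EdU and cleaved caspase-3. Add a soft agar assay, as colony formation can fall without a change in viability. Agreement between drug and Kir2.1 matters because hyperpolarisation can affect growth by itself. If Kir2.1 is toxic or expresses poorly, use CRISPRi against the channel suggested by your pharmacology and expression data.

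Once you start blocker or doxycycline in a growth experiment, keep it on, and avoid the shortcut of pretreating cells before injection. Cells released from a day of silencing may rebound and grow more than controls. Whether Merkel lines do this is uncertain, so image after washout before allowing any treatment gaps.

For the mice, take the line that fires most reliably. Use six to check engraftment and induction, then twelve per construct, which detects only fairly large effects. Inject your usual cell number in 50% Matrigel and start everyone on 625 mg/kg doxycycline chow as their tumours reach 50 to 100 mm³. Measure blind twice weekly, with growth rate as the primary outcome, and allow about three months per cohort. Replicate the second line in culture.

Image fresh slices from the pilot tumours before committing the rest. If controls spike and Kir2.1 tumours don't, proceed even if growth in culture was unchanged, since firing may matter only in tissue. Check expression again at endpoint, because cells that lose the construct can take over and hide an effect.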